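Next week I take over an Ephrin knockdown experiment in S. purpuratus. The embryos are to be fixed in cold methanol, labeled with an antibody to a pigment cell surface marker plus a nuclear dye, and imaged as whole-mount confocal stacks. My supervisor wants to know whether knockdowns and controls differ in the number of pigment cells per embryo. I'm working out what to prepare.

Ephrin and methanol together make me pause over fixation. If I were locating Ephrin on dorsal ectoderm cells, I'd want PEM, the buffer that stabilizes the cytoskeleton. It shows most of that staining on thin basal threads, and what limited evidence there is says that methanol and regular formaldehyde miss them while still marking the right tissue.

Here, though, Ephrin is only the thing we're perturbing. My antibody labels pigment cells, and the result is a number of cells. Their bodies stain well after methanol, and ectodermal threads play no part in the tally. Whether those threads are destroyed or just lose their Ephrin staining, each pigment cell still counts once.

So the preparation is the ordinary one. I'll fix stage-matched controls and knockdowns together, stain them in parallel, and take stacks through the full depth of each embryo. I'll count a cell wherever the marker surrounds a nucleus, following it through neighboring sections to avoid counting it twice.

There's no reason to spend embryos comparing fixatives. I'm using cold methanol.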